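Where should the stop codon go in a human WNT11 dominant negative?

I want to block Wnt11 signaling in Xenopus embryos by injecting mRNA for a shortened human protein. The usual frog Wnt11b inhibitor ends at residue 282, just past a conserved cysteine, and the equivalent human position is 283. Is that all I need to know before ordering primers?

Best answer: Stop after 271. With mRNA injection in Xenopus, the human 283 form is a poor inhibitor, so it can give you a false negative. The 271 form loses the cysteine yet works about as well as the frog reagent. Frog Wnt11b gets weaker when similarly shortened, so keep that at 282.

The best cut isn't settled for other Wnts. For those, compare aligned and 12-residue-shorter versions beside full-length protein, in an assay that tells blockade from overactivity. For yours, order primers for native residues 1–271 followed immediately by a stop.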